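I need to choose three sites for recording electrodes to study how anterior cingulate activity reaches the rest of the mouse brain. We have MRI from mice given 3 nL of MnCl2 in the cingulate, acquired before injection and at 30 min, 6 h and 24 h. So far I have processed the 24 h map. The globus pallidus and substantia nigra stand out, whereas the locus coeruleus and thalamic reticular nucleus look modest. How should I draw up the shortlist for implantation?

The usual approach is to take the brightest regions on the final map, assuming that a full day lets the farthest targets catch up. Its flaw is that early targets may already have dimmed, so you could discard direct recipients in favor of regions supplied secondhand.

Manganese moving at around 5 mm/h can cross 8 mm in less than two hours, and a 3 nL source is mostly spent after a day. Thus the distant locus coeruleus can decline overnight while the nearer pallidum and nigra climb, possibly because the striatum continues to feed them. Build the list from both delayed scans.

1. Locate the dark injection core in each 30 min image, and set aside misplaced injections, since a millimeter can change the targets. Confirm that the site has faded by 24 h.

2. Bring all sessions into alignment and normalize their intensities. Put regions about 0.3 mm across on each candidate in both hemispheres.

3. From each regional mean S, compute 100 × (S(t)/S(30 min) − 1) at 6 h and 24 h.

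4. Test the difference with a mixed model that treats animal as a random effect. Use intensity for this, because the fraction of significant voxels can hide a decline.

5. Keep regions that enhance early and then fall as candidate direct targets, however far away they are. Look for this in the reticular nucleus and locus coeruleus. For the latter, examine neighboring ventricle and tissue to rule out spillover.

6. Mark regions that keep rising beyond the striatum as candidate downstream sites.

7. If those patterns hold, implant the two early targets and one late-gaining nucleus, so that you sample both kinds.

This sorting is a heuristic with a narrow evidence base. The striatum itself receives direct input yet can keep expanding in enhanced volume. Confirm the connections anatomically before calling any site monosynaptic.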